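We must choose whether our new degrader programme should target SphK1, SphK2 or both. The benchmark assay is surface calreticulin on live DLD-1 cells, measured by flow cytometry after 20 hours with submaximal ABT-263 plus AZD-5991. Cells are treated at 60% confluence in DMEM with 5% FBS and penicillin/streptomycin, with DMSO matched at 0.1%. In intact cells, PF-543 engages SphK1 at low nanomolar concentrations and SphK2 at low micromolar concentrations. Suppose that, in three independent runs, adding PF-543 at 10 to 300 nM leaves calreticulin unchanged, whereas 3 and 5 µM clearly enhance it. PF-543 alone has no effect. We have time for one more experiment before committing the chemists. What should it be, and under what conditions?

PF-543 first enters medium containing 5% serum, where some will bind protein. At 300 nM there should still be enough free drug to inhibit SphK1. But what else does the serum bring? It carries sphingosine-1-phosphate, the very lipid whose production you are trying to stop. If cells can get that protective signal from outside, shutting down their own supply may change little.

This is only a risk, since nothing you have measured shows how much they rely on the external pool. It does mean that failure at nanomolar doses cannot yet be read as a need for SphK2. Success at 3 to 5 µM does not remove the doubt, because those doses reach both kinases and possibly other proteins. Confirming engagement or deleting a kinase in the same medium would leave the outside supply untouched.

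Use the last experiment to treat rinsed cells in 5% delipidated FBS with vehicle, 10 to 300 nM PF-543 or 5 µM, with and without ABT-263 plus AZD-5991 for 20 hours. Run ordinary FBS in parallel, and bracket the stimulus dose so that it stays submaximal without serum lipids.

Enhancement around 100 nM would point the chemists to SphK1, at least for lipid-poor conditions. A persisting micromolar requirement would favour SphK2 involvement or another target. I trust this design considerably more than any isoform assignment from the present data.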